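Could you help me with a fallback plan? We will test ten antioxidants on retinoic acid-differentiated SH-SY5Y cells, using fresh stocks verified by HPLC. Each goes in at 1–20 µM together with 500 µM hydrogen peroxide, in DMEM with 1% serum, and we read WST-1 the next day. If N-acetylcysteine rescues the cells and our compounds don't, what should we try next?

Most people would suspect degraded stocks, but yours will be fresh and verified.

I would look at the fact that ten different substances all face the same background conditions. Each has its own working range, and a customary setup may fall outside it. People making protein in medaka fish eggs meet this when a DNA construct looks ordinary at the usual injection site, yet far outperforms its rival in the yolk. Your customary choice is the medium, and it could lead you to abandon good compounds or conclude that they must be given earlier.

In SH-SY5Y cells, DMEM with 1% serum can mask protection that is plain in Neurobasal with no pretreatment at all. That is known for carnosic acid and remains unexplained, so your compounds need their own test. N-acetylcysteine rescues in both media and cannot settle the question.

The day before dosing, move the cells into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and no serum, keeping some in DMEM. Titrate the peroxide again to match injury, since 500 µM will cause roughly twice the viability loss in Neurobasal. Add compounds and peroxide together for 24 hours, and include 5 µM carnosic acid. If that reference fails in Neurobasal too, check its stock and the injury level before believing your other negatives.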